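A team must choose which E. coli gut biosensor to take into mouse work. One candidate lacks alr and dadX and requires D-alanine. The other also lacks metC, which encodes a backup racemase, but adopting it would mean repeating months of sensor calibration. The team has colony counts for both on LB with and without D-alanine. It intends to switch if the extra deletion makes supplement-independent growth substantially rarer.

**1. Most people would decide from the ratio of the LB escape frequencies. Why might that mislead?**

LB can miss roughly nine in ten escapees, probably because their weak walls rupture. Losses can differ between strains, so an apparent advantage may vanish when fragile cells survive. Few strains have been examined, so measure both candidates directly.

**2. What should the team measure?**

It should plate the same washed, independent cultures on LB and protective agar (finally 37.5 g/L brain-heart infusion, 10 g/L agar, 100 g/L sucrose and 5 mM magnesium sulfate), each with and without 200 µg/mL D-alanine. Once counts plateau at 37°C, it should restreak colonies on their original selective medium and divide confirmed escapees by viable cells plated. Each medium gets a between-strain ratio with a confidence interval. Each strain's highest frequency governs its containment claim.

**3. Would a nonsignificant difference make the deletion worthless?**

No. Methionine in rich agar represses metC, so the deletion could matter where methionine is scarce. The team should also compare clearance from mice.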